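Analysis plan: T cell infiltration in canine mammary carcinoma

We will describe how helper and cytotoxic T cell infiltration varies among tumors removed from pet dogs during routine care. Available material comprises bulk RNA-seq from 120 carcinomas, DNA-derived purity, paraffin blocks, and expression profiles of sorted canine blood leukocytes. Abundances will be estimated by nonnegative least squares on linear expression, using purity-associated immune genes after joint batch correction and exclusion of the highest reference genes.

Before any biological interpretation, we will calculate the Pearson correlation of CD4 and CD8 estimates across dogs. A value at or below -0.3 will be treated as a possible fitting artifact. Genes that are unremarkable in blood references can reach extreme levels in carcinomas, dominate squared error, and divert shared signal into one subset.

If this criterion is met, each tumor will nominate its most highly expressed remaining signature gene. All nominated genes will be withdrawn from every tumor and the reference, and the model will be refitted. Rounds will continue until the correlation exceeds -0.3, and later analyses will use the last fit. Subsets will be pooled only if anticorrelation persists or discriminating markers are depleted.

We will list the withdrawn genes, confirm that they are few, and give the first and last correlations without treating the last as validation. Because the threshold is a heuristic borrowed from human tumors, we will compare estimates with subset staining where suitable canine reagents exist. An inverse relationship confirmed by staining will be retained.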